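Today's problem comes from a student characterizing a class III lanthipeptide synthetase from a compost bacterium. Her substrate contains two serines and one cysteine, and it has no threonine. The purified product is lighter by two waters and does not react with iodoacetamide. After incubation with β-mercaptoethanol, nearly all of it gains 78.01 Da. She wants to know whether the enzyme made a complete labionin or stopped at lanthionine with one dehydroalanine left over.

The usual reading is that the thiol found a leftover dehydroalanine, or Dha. When would we hesitate to say so? We would hesitate if the peptide could contain dehydrobutyrine, Dhb, inside a labionin ring and next to its central residue. Cyclization can make that normally sluggish residue reactive enough for a finished labionin peptide to label heavily.

But Dhb comes from threonine, and her substrate has none. Both lost waters came from serine, and a complete labionin would consume both of the resulting alkenes. So we can read her adduct in the ordinary way. Let us go through it.

First, count the dehydrations. Two losses of 18.01 Da give us two Dha residues before any ring closes. Cyclization changes no mass, so the intact mass takes us no further.

Second, account for the cysteine. Iodoacetamide adds 57.02 Da to a free thiol. Provided the unmodified substrate shows that shift, its absence in the product supports a thioether, which uses up one Dha.

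Third, quantify the labeling. A suitable recipe is 10 µM peptide and 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, sampled at one and five hours. Divide the adduct signal by the sum of the adduct and unreacted signals, assuming that they ionize similarly. Her fraction is close to one, with a single addition, so nearly every molecule retained one alkene.

Fourth, fragment the product and the adduct. Suppressed cleavage marks the span of the ring, and fragments carrying the extra 78.01 Da narrow down the labeled site.

Finally, confirm the crosslink as you would for any new product, by hydrolysis, derivatization and LC-MS. She should expect to find lanthionine.

Her straightforward interpretation stands. The product is mainly lanthionine with one remaining Dha, and the enzyme has made little if any labionin under these conditions.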